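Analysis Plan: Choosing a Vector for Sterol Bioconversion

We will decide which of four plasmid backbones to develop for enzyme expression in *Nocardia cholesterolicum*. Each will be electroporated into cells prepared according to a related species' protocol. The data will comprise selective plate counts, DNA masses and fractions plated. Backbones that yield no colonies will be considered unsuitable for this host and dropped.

Colonies arise only when DNA enters cells, so an empty plate may reflect the preparation. Standard ice-cold washes can clump this species and depress transformation, making usable backbones look unsuitable.

Before rejecting any, we will divide a culture between cold and room-temperature washing, equalize densities, chill both finished suspensions alike and electroporate a known working plasmid. We will score clumping microscopically and calculate colonies/(micrograms × fraction plated). Because support for warmer washing is limited, we will repeat this with independent cultures. Backbones will be judged only in dispersed preparations where that control succeeds.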